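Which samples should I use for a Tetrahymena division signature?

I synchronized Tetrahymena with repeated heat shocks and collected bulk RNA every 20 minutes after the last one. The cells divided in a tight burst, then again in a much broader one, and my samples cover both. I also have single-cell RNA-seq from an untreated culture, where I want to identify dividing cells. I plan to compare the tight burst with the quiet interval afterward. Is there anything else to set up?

Best answer: Let your untreated cells choose the time windows. Cluster them independently and find markers for the division and growth clusters. Bin the time-course genes by peak time, then test each bin against each marker set with a hypergeometric test, using genes measured in both datasets as background.

Look especially at the run-up to the second burst. Keep genes that peak where the division markers concentrate and are significantly higher there than where the growth markers concentrate.

The tightest burst can mislead because those cells are recovering from shock, and transcripts can peak before visible division. In cold-shocked Dictyostelium, growth genes are already peaking as the first division finishes, so centering on it can reverse the signature. There, the better contrast is 5–7 hours after release, ahead of the second division, against 3 hours.

That timing rests on limited evidence, and you must derive your own for Tetrahymena. Check that your score rises before the second burst, falls afterward and is not driven by ribosomal genes. Then validate it on independently staged cells.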